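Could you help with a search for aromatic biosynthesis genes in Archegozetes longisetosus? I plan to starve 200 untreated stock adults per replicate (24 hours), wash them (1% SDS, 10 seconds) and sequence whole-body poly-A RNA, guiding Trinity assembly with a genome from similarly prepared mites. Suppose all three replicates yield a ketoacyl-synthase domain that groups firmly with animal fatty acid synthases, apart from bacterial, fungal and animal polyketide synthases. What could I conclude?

Poly-A selection enriches eukaryotic messages, and a ketoacyl-synthase tree sorts the recovered domains by ancestry. Animal fatty acid synthases form a recognisable clade, so firm placement there is informative.

A brief wash and a day's starvation will leave some bacteria, and a similarly prepared genome could contain them too. Could your domain be theirs? That would matter for a sequence grouping with bacterial enzymes, where you would have to distinguish contamination from horizontal transfer. But bacterial RNA is depleted in your libraries, and any surviving bacterial polyketide synthase would fall outside the animal fatty acid synthase clade. Contamination by bacteria does not explain this result.

You could conclude that adult mites reproducibly express an animal-type fatty acid synthase, most likely serving ordinary lipid synthesis. This domain gives no support for a horizontally acquired polyketide synthase, and its placement does not link it to aromatic production. The aromatic pathway would remain unidentified, with a polyketide route through another gene still possible.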